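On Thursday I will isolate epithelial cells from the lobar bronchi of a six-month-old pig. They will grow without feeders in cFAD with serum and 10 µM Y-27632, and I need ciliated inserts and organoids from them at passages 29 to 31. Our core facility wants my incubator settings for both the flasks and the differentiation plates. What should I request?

Request 2% O₂ for the flasks from Thursday onward and ambient oxygen for differentiation, both at 5% CO₂ and 37 °C. Keep Y-27632 in the medium through both phases. Room air seems natural for airway cells, and they multiply normally in it, but by your target passages their inserts and organoids would very likely fall apart. Changing oxygen during differentiation will not undo that history. These settings have only modest evidence behind them, so watch a few late-passage inserts for three weeks and verify attachment, resistance and cilia before scaling up.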